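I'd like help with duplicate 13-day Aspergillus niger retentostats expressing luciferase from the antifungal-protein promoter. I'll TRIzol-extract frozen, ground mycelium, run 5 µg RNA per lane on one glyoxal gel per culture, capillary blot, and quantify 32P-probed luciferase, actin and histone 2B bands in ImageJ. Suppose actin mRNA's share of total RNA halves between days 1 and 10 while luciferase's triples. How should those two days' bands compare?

I start from what is held constant, which is 5 µg of total RNA per lane. Each band should then track its transcript's share of total RNA, even if RNA per gram of mycelium falls as growth slows.

Could anything saturate? If mRNA is roughly 2 to 5% of the total, I have 100 to 250 ng per lane, and a transcript making up 0.1 to 1% of that contributes about 0.1 to 2.5 ng. The membrane binds tens of micrograms per square centimetre or more, so it has room. A typical 25 ng of probe exceeds the target in a lane, and overnight hybridisation normally consumes only part of it. Film could compress a strong band, but the changes here are only twofold and threefold, which fit within a suitable exposure and easily within a phosphor screen's range.

I also wonder whether older mycelium would yield degraded RNA. It would take substantial breakage to erase a threefold rise, and frozen grinding into TRIzol stops RNases quickly. Both days share a gel, transfer and hybridisation, so differences in transcript size and probe activity cancel when I compare each transcript with itself.

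I therefore expect the day 10 actin band to be about half as intense as on day 1, and the luciferase band about three times as intense, in both cultures. Dividing luciferase by actin would give sixfold, overstating its rise as a share of total RNA, so I would check loading against rRNA. Histone 2B can't be predicted from these figures.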